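A marker earns the name "specific" among the populations tested. Elsewhere it may select others, which are then counted as the target.

In mice, a Rorc lineage reporter used to count innate lymphoid cells also marks T cells. Those displaying little receptor escape exclusion and inflate the total. Staining for a separate T-cell protein, CD5, exposes them.

In certain mutant zebrafish, cells of the heart's outer layer build up in the atrial wall and glow with a pacemaker reporter. They resemble extra pacemaker tissue until optical sections and independent markers reveal their identity.

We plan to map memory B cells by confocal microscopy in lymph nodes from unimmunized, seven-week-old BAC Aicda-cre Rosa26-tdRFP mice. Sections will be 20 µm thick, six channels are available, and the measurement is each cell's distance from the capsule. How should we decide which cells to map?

Choosing every red B cell outside a germinal centre would invite the same error.

| Target | Label | Other carriers |
|---|---|---|
| Innate lymphoid cells | Rorc reporter | T cells |
| Pacemaker cells | Heart reporter | Outer-layer cells |
| Memory B cells | Aicda fate label | Naive cells labelled during development |

The map could then show mainly where naive cells live. Unlike the T cells, these intruders belong to the target's own lineage, so a lineage stain cannot remove them.

In young spleens, developmental labelling can explain most mature red cells that no longer express Aicda. Excluding transitional cells leaves their labelled descendants. Published experience is mixed, and the extension to nodes needs testing.

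First use flow cytometry to divide the labelled fraction of splenic transitional T2 cells by that of mature non-germinal-centre node cells. Near one, the label alone is a poor guide. In sections, exclude germinal centres and CD138⁺ plasma cells, then require red B cells to lack IgD and show IgG or IgA. Report the map as switched memory, stating that unswitched memory is omitted.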